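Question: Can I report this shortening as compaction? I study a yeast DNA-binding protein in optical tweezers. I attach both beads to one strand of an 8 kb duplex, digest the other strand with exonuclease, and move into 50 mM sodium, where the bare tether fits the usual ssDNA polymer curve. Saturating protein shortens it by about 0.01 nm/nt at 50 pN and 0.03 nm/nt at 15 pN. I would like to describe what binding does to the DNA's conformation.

Best answer: Yes, you can report compaction at those forces.

The time to hesitate is when the "ssDNA" is a force-melted duplex with its peeled complement still attached. A protein that couples those strands lets them share the tension, so each stretches less. At 80 pN, that alone can shorten a tether by about 0.05 nm/nt. You digested the complement, however, and your bare curve confirms a single strand. Nothing remains to share the load, so you need no correction or additional substrate.

Go ahead with the ordinary analysis. Equilibrate with protein at high force, release quickly so that occupancy changes little, and fit the extensible freely jointed chain:

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

Here kT is 4.11 pN·nm and S is the stretch modulus. Compare contour length L and persistence length p with your bare values, since a drop in either shortens the tether. Take care below about 10 pN, where disrupting secondary structure adds length. Your larger signal at 15 pN makes sense, because tension opposes compaction.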